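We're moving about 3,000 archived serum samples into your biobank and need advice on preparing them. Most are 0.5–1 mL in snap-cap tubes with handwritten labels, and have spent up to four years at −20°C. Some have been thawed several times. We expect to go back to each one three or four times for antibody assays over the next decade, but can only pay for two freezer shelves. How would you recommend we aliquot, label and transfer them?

I'd thaw each sample once, split it into four single-use aliquots in 0.5 mL 2D-barcoded screw-cap tubes, and store them at −80°C. Those 12,000 tubes fill 125 racks of 96, which should fit on two typical upright freezer shelves, but confirm dimensions and scanner compatibility with us before ordering.

1. Inventory the samples on dry ice. Photograph each label and record the ID, collection date, approximate volume and thaw history, using "unknown" where necessary. Flag loose caps and low volumes, since evaporation can inflate titers.

2. Rehearse with about 20 expendable samples, then work in batches of 48 or fewer.

3. Thaw at 4°C, mix thoroughly because serum stratifies on freezing, and spin for five minutes at about 2,000 × g. Open the tubes in a biosafety cabinet.

4. Dispense three aliquots of 100 to 150 µL, adjusted to your assay needs, and put the remainder in the fourth. Fuller samples will need larger aliquots to stay within the tube's working volume.

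5. Scan each barcode against the original ID as you dispense, with a second person checking doubtful handwriting.

6. Put sister aliquots at the same position in four separate racks and freeze them the same day. Each assay round then needs only one set, and you can split the sets between freezers if available.

7. Send the manifest ahead, including biosafety details and any consent or transfer paperwork. Ship on dry ice with a temperature logger, in two consignments so that one delay cannot affect every aliquot.

If labor or tube costs are prohibitive, transfer the originals frozen with cryogenic barcode labels and aliquot at the first assay. This also saves a thaw, so it is the better choice if testing starts soon, although poorly sealed tubes need replacing now.

IgG generally tolerates four years at −20°C and several thaws well. IgM and IgA can be less forgiving, so carry the thaw history into your analysis.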